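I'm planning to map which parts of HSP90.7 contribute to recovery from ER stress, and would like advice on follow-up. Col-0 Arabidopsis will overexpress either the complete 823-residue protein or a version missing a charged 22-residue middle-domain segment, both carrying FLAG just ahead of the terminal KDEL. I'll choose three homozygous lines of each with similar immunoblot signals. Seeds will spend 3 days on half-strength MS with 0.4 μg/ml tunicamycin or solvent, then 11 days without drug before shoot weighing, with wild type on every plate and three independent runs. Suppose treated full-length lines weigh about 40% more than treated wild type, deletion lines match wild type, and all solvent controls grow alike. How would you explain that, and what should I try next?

Your seeds spend their first day or two taking up water and rupturing their coats, so I wondered whether they meet enough drug. Stratified Col-0 should have exposed radicles well before day three, and a difference confined to treated plants indicates that the stress took hold. After transfer, glycosylation gradually resumes and survivors grow. By weighing time the acute stress has probably passed, so weight combines initial tolerance with subsequent recovery.

The deletion protein might also be present but misplaced or misfolded. Both constructs retain their targeting signals and terminal KDEL, and they accumulate similarly, making mislocalisation or gross instability unlikely. A subtler folding defect remains possible, but would be an explanation of why the segment matters.

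The likeliest reading is that extra HSP90.7 improves growth after ER stress and needs the charged segment to do so, perhaps for client binding, partner binding or ATPase regulation. Next, compare the purified proteins' folding, ATPase and anti-aggregation activities, and their FLAG pull-down partners under stress. Follow bZIP60 splicing and BiP3 expression through exposure and washout to separate reduced injury from faster recovery. Charge-neutralised and same-length linker replacements would then tell you whether charge or spacing matters.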